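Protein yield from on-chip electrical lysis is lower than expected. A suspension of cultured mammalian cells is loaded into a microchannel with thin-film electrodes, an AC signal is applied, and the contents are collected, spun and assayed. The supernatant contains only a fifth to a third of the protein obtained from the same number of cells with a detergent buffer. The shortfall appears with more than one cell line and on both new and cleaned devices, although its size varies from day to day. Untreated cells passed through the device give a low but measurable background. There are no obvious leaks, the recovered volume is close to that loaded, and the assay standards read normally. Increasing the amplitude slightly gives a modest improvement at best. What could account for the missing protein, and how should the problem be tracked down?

Most likely, much of the protein is still inside the cells and is being discarded in the pellet. Electrical treatment can make membranes permeable to dyes while large proteins escape slowly. It also leaves much of the membrane and organelle protein that detergent extracts, so even complete electrical lysis will fall short of your control.

Next, some cells may never experience a strong field. It decays quickly above thin-film electrodes, and in saline, dielectrophoresis pushes cells towards weaker regions, especially if the flow is stopped, which would explain why extra amplitude helps little. Cells may also settle in the syringe or tubing, a common source of daily variation. Finally, protein can adsorb to the walls, especially from dilute samples.

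One mass balance should separate these. Count cells entering and leaving an unpowered device. Then do a powered run, stain a little of the output with trypan blue, and measure protein in the supernatant, the detergent-extracted pellet and a detergent wash of the device. Compare the sum with detergent-lysed input. Include a sample given three freeze-thaw cycles as a realistic target for soluble protein. Wash away serum first and match standards to each buffer, since normal standards do not exclude buffer interference.

If the pellet holds the protein and the cells stain blue, lengthen the exposure and allow 10 to 15 minutes on ice with protease inhibitors before spinning. A hypotonic buffer also encourages rupture. If many cells exclude the dye and you treat them at rest, try pumping slowly with the power on to carry them across the strong field at the electrode edges. If they are already flowing, halve the flow. You can also lower the frequency while watching for bubbles, or use a shallower channel. Low unpowered cell recovery calls for shorter tubing and frequent resuspension. If protein appears in the wash, run clarified lysate through to confirm adsorption, then use more concentrated cells or a PEG-based coating. Avoid BSA blocking, which would contaminate your assay.

If your yield already matches freeze-thaw, the device is working well. Should you need the remaining protein, collect into detergent or sonicate the output.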